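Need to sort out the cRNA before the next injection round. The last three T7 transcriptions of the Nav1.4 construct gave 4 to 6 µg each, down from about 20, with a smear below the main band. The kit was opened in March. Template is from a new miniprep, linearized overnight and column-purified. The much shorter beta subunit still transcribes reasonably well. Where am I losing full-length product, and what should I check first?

My best bet is the new template, most likely RNase A carried over from the miniprep, which can survive column cleanup. A transcript of around 6 kb is also more vulnerable than the beta subunit. First, run the uncut and linearized DNA on a gel, then transcribe the kit control alone and mixed with your Nav1.4 template. If the mixture spoils the control RNA, the prep is contaminated.

1. For RNase or inhibitor carryover, treat the linearized DNA with 100 to 200 µg/mL proteinase K and 0.5% SDS for 30 minutes at 50 °C. Extract with phenol/chloroform, ethanol precipitate and wash with 70% ethanol. I would do this regardless, since it also removes column salts.
2. The overnight digest may have damaged the DNA. Smearing only after digestion points to this, although nicks won't show on an ordinary gel. Cut fresh plasmid for one to two hours, avoiding enzymes that leave 3′ overhangs.
3. The plasmid may have rearranged, as sodium channel clones often do. Compare a diagnostic digest with the old prep, or sequence the whole plasmid. If it differs, retransform verified DNA into a stable strain, grow at 30 °C and pick small colonies.
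4. The kit may be fading, which affects long transcripts first, so the beta result doesn't clear it. If an old, proven Nav1.4 template now fails too, replace the kit. Dissolve the buffer fully and assemble at room temperature, because spermidine precipitates DNA in the cold.

For the next attempt, use 1 µg of cleaned template per 20 µL for two hours at 37 °C. With a cap analogue kit, add the extra GTP recommended for long transcripts. Heat the RNA in formamide loading buffer before running it, so folding doesn't mimic a smear. If short products persist, try 30 °C.

If injections can't wait, 4 µg is plenty for a round, so use the batch with the strongest full-length band and inject a little more.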